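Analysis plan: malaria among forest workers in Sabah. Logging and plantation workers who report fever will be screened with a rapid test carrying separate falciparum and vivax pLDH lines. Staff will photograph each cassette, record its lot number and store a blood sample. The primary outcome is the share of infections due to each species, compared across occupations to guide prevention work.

Species will be assigned by PCR, because a line's label may not match the parasite. On the Bioline P.f/P.f/P.v test, some malariae and ovale infections produce the falciparum pLDH line and no other test line. Laboratories differ in what they find, and our product may behave differently, so we will assess it directly.

1. An isolated falciparum pLDH line, however dark, will provisionally be entered as malaria of undetermined species. The worker will promptly receive treatment that covers falciparum.
2. PCR will target falciparum, vivax, malariae and ovale, plus knowlesi, which is common in Sabah. Workers with ovale or vivax will be assessed for relapse prevention.
3. Our lots will be tested on about ten PCR-confirmed, single-species malariae or ovale samples, selected without reference to rapid test results. We will add knowlesi samples and require correct readings from falciparum and uninfected controls.

A panel this small can miss a substantial reaction rate. The occupational comparison will therefore count only confirmed falciparum, with undetermined infections in their own column.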